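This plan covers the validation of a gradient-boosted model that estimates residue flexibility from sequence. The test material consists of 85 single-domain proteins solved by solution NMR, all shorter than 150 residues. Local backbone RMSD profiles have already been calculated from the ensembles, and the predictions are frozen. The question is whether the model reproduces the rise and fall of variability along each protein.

The deciding comparator will be PSIPRED secondary structure, scored helix = 1, strand = 2 and coil = 3. Merely detecting loops produces a correlation with RMSD, even after adjustment for disorder and terminal distance.

For every protein, we will calculate both Spearman correlations with RMSD, averaging tied ranks, and subtract the comparator's from the model's. We will claim added skill only if the median difference is positive and a Wilcoxon signed-rank test is significant. Identically scored CABSflex simulations from one experimental conformer will indicate attainable performance, probably around 0.7.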